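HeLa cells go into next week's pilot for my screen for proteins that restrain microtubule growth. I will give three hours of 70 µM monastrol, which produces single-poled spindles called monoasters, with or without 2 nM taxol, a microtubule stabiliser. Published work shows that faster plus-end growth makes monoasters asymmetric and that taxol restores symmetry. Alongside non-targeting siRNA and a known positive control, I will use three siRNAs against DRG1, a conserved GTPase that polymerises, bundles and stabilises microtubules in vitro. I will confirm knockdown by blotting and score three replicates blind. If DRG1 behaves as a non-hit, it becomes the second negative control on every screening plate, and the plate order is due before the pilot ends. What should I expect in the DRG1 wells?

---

DRG1 promotes microtubule assembly in vitro, so the tempting forecast is that removing it slows growth and leaves monoasters symmetric. But making more polymer is different from making each plus end grow faster. Taxol illustrates this, since it promotes assembly in a tube yet damps growth at low doses in cells. If DRG1 acts even partly like taxol, losing it could push cells towards asymmetry.

The tubulin supply points the same way. A cell has a limited pool, and plus-end growth speeds up with the free concentration. With less nucleation or stabilisation, fewer microtubules share that pool, and the survivors can grow faster. The effect need not be large, because modest increases in growth rate can disturb monoaster symmetry. Weaker bundling might also make asters lopsided independently of speed. Other stabilisers could compensate, but nothing here shows that they do.

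Could the pilot itself mislead me? Off-target effects are possible, but are unlikely to give the same phenotype with three separate siRNAs. Incomplete knockdown could give a false negative, although blotting will expose a gross failure. Blind scoring and the positive control deal adequately with subjective calls and an insensitive assay. The taxol arm should also help, since rescue would support altered microtubule dynamics as the cause.

The remaining difficulty is the timing of the order. A negative control that raises asymmetry even slightly would lift the baseline on every plate, narrow the gap to the positive control and hide the weaker hits. The pilot would reveal this only after the plates were committed.

My forecast is that DRG1 is at real risk of scoring as a hit, with more asymmetric monoasters than the non-targeting wells and a return towards symmetry in 2 nM taxol. I consider that somewhat more likely than a non-hit, though far from certain, since labs report mixed results on whether losing an assembly-promoting protein gives this pattern. Order the plates with a second, independent non-targeting siRNA as the extra negative control, and keep DRG1 in the pilot as a candidate.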